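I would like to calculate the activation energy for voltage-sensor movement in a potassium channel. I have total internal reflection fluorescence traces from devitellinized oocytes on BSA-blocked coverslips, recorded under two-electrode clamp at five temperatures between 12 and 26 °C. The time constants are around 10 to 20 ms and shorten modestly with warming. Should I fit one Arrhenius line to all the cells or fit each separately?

Repeat the recordings before fitting either way. BSA leaves only nanometres of saline beneath the imaged membrane, so it charges slowly, and your slope may partly describe saline conducting better when warm.

Lift that membrane onto a thin, water-rich layer that carries current. Treat clean coverslips for half an hour with 750 kDa polyethylenimine, around 8.6 mg/mL in saline, then rinse and keep them wet. Its positive charge does not prevent cushioning. Clamp speed is not guaranteed, so use di-8-ANEPPS at each temperature to confirm that charging outpaces the sensor severalfold. Then fit ln(rate) against 1/T for each cell.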